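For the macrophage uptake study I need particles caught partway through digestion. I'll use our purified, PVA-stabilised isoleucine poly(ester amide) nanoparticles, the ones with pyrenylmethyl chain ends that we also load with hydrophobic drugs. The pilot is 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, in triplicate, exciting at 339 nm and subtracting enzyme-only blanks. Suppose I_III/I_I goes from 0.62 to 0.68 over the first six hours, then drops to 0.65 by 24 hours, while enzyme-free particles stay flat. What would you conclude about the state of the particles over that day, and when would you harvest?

A rising I_III/I_I normally means that pyrene is seeing less polar surroundings. If digestion simply moved chain ends from a hydrophobic core into water, I would expect a fall, so the first six hours need another explanation. It is tempting to picture the particles compacting and then opening up, with six hours marking the halfway point.

The flat enzyme-free particles argue against spontaneous ageing or photobleaching, and the blanks remove the enzyme's own fluorescence. Triplicates can show that a shift of 0.03 is repeatable. But none of these tells me where the pyrene is once enzyme and polymer meet.

There is about 26 times as much proteinase K as particle by mass, which makes the protein a substantial potential host for a hydrophobic probe. Cleaved pyrenyl fragments could bind to it, or associate with PVA or each other, raising the ratio even as the particles disappear. The later fall could reflect further cleavage of those fragments, or autolysis of the enzyme in warm water without added calcium. Alternatively, enzyme could coat largely intact particles and shield chain ends near the surface. Substitution also weakens pyrene's vibronic response, so I would not translate these values through a free-pyrene polarity scale.

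The same curve could therefore come from particles that are barely touched or mostly gone at six hours. In the latter case, the macrophages would receive soluble fluorescent fragments, and any labelling could be mistaken for particle uptake.

I would conclude only that the enzyme changes the probe's environment, and I would not choose a harvest time yet. I would repeat the digestion at the same concentrations, in enough volume for analysis, stopping samples with PMSF at 0, 0.5, 1, 3, 6 and 24 hours. After pelleting under conditions that recover untreated particles, I would measure the remaining polymer's amount and chain length by size-exclusion chromatography. I would harvest and wash the particles when roughly half remains sedimentable, sampling earlier if that point has passed by 30 minutes and extending digestion if it is never reached.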